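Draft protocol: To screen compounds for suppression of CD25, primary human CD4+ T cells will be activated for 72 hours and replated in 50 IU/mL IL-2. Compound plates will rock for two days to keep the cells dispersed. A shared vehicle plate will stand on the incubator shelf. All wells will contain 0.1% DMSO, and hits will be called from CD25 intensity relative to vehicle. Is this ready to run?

Solvent effects are already covered, since DMSO is equal throughout.

However, the reference is spared a handling step that every test sample receives. Whenever handling can shift the measured trait, its effect gets added to that of the treatment. Here any dimming caused by the rocker would be scored as drug activity, so inert compounds could become hits.

Gentle agitation alone can bring down CD25 and ICAM-1 on preactivated CD4+ cells, and supplying IL-2 does not guarantee protection. This isn't seen consistently across laboratories and may be smaller in matched plates, so measure it before screening:

1. Activate each donor's cells as one batch, then distribute equal volumes and densities into identical plates.
2. Include vehicle and compound wells under both rocked and static conditions.
3. Stain CD25 and ICAM-1 at the split and at 48 hours, recording intensity across all live singlets as well as percent positive.
4. Compare the two vehicle groups to see whether rocking lowers the baseline, and confirm that it disperses cells without reducing viability.
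5. Calculate log2(compound / vehicle) separately for rocked and static cultures within each donor, and call hits only from those matched ratios.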